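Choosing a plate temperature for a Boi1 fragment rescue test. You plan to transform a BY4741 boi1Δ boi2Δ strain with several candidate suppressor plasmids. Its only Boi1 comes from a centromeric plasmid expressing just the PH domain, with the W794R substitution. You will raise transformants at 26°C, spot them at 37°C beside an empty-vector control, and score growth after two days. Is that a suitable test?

A rescue test means something only at a temperature where the unrescued mutant fails, and extra heat does not guarantee failure. In boi1Δ boi2Δ budding yeast, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C, so those alleles need 35°C plates.

Your strain, however, expresses only the PH domain. That W794R construct fails at both 35°C and 37°C, which makes your chosen plate properly restrictive. Spot at 37°C as planned, and judge each candidate against the empty vector.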